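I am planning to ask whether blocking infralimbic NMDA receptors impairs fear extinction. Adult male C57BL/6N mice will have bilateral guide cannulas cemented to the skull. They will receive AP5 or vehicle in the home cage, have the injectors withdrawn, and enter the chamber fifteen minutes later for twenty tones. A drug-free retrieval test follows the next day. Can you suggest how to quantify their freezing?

Most people would reach for a video inactivity threshold, and here that is the right choice. It breaks down when a mouse hindered by a wireless transmitter leans the device on the floor or wall, with its nose down or head cocked, making rest look like freezing. Your animals will enter the chamber with only their cannulas, and freezing remains scorable in mice with bilateral cannulas.

Let them recover from surgery and accustom them to the handling needed for infusion. After conditioning, assign drug and vehicle groups with similar freezing. Check your motion threshold against a few clips scored blind to treatment, choose a minimum bout length such as one second, and keep those settings throughout.

Calculate the percentage of time frozen during the pre-tone baseline and each tone. Compare the groups across blocks of extinction tones and at retrieval, with the mouse as the unit, and confirm cannula placement afterward.

There is no call for an equipment pilot or an extra unimplanted cohort. Score these mice by video in the ordinary way.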